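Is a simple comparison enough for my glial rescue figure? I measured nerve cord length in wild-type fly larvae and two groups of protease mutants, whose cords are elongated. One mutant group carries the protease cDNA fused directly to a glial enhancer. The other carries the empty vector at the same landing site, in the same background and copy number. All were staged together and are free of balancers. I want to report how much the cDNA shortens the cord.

A difference in cord length reflects every genetic difference between the groups. That causes trouble when only the rescued animals carry a driver such as repo-GAL4, whose insertion can itself alter the phenotype. Your design has no separate driver, and both mutant groups share the insertion site, so the simple comparison is right.

Subtract the cDNA group's mean from the empty-vector mean and report the confidence interval, treating each larva as one observation. For the fraction corrected, divide by the difference between the empty-vector and wild-type means.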